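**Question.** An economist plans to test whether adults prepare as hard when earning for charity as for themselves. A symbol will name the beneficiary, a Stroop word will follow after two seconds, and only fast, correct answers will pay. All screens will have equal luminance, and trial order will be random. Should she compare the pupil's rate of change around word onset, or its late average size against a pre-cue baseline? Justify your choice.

**Model answer.** Brightness differences between the symbols are an obvious concern, but luminance is equated.

The important feature is a foreseeable deadline combined with a measure that takes time to build. If an input arrives shortly before such a measure is read, even a strong input leaves only a small change in the total. Comparing that total with a much earlier value probably blurs it further.

The input here is effort, apparently summoned just before the word, and the total is pupil size. Average size is thus liable to understate any difference between beneficiaries. This is especially misleading because similar sizes would invite the appealing conclusion that people work equally hard for others.

She should use rate of change, which can show a clear incentive effect when size shows none. She should fit cleaned pupil size against time for each participant and beneficiary, from about 700 ms before the word to 300 ms after it, ahead of the cognitive response to the word itself. As that window rests on limited evidence, she should fix its start from the trace averaged across beneficiaries, confirm an approximately linear rise, and only then compare slopes.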